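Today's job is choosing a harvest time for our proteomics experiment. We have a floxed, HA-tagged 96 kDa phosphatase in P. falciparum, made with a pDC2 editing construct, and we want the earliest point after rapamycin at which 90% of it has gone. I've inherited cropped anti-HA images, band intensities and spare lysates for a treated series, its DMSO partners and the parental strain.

Before fitting any decay, I must establish whose signal this is. That construct may leave 3xHA-Cas9 behind, at 168 kDa with a presumed fragment around 95 kDa. Parental lysate cannot expose it, and a steady fragment would create a false plateau, delaying my harvest. I'll check the map, then rerun samples on a longer gel, uncropped, beside a stage-matched control visibly expressing HA-Cas9 without any tagged target. I'll fit only the band that both controls lack and that disappears after PCR-confirmed excision. If it won't separate, I need a phosphatase-specific antibody.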